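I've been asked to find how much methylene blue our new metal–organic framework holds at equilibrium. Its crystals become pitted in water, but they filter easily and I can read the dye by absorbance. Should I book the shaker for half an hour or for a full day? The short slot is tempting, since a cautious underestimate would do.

I can't count on an underestimate from a solid that changes. ZIF-8 can take up copper and then shed some, leaving early uptake above equilibrium despite tight replicates. That result varies by lab, and whether my dye does likewise needs checking.

I'll read freshly filtered samples at 10, 20, 30, 75 and 120 minutes and 24 hours, looking for returning color. Capacity will be the concentration drop at the plateau, times volume, over starting mass. I'm booking the full day, and extending it if the absorbance hasn't leveled off.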